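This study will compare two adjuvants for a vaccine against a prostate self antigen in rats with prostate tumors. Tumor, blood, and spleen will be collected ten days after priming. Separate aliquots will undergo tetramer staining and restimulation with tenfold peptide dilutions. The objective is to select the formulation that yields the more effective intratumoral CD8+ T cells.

Adjuvants will not be ranked by IFN-γ producers per tetramer-positive cell. Impaired cells may escape tetramer detection while still answering concentrated peptide, so that score could reward the worse formulation.

We will present both background-subtracted frequencies. Since this behavior is unconfirmed in rats, we will check each group for tetramer/IFN-γ ratios below one in tumor and near one in blood.

Functional ranking will use intermediate-dose responses divided by the top-dose plateau, together with IFN-γ intensity, TNF-α, and CD107a among producers. Spleen will serve as the reference.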